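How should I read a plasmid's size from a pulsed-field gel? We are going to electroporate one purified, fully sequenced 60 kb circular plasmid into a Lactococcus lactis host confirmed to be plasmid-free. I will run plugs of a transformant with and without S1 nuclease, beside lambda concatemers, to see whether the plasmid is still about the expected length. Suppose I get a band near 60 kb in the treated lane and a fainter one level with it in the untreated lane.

Read the size from the S1 lane in the usual way.

A band in both lanes causes trouble when you are using it to count or describe unknown plasmids. It does not prove linearity, and a second plasmid of similar size can stay in the well until S1 opens it and then join the first. Your host starts with no plasmids and receives a single purified one of known sequence. There is no second plasmid to hide, and your question is only about length.

1. Grow the transformant under the usual selection, embed the cells in agarose, lyse them and wash the plugs thoroughly. Handling the DNA in plugs protects it from shearing.

2. Equilibrate two similar slices in S1 buffer. Give one your normal S1 treatment and leave the enzyme out of the other, then stop the reaction with EDTA.

3. Load the slices beside the lambda concatemers, and use a pulse program that spreads out the region from roughly 20 to 150 kb. The first two ladder bands, at 48.5 and 97 kb, will bracket your plasmid.

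4. Stain and photograph the gel, and measure the distance from the wells to the center of each marker band and of the plasmid band in the treated lane. That is the lane to use because the opened plasmid is linear, like the markers.

5. Plot marker size against distance and interpolate. Where the plot is about straight, the size in kb is 48.5 + 48.5 × (d1 − d)/(d1 − d2). Here d is the plasmid's distance, d1 is that of the 48.5 kb marker, and d2 is that of the 97 kb marker.

6. Round the estimate to suit the sharpness of the bands, and compare it with the sequence length.

With the result you describe, report that the transformant carries a plasmid of approximately 60 kb, as expected, and go on to your experiments.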